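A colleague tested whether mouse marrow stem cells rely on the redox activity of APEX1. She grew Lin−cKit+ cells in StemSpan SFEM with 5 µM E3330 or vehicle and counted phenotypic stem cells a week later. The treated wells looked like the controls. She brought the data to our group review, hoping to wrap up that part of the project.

Most people would raise the dose, but the effect can stay hidden. Albumin-containing SFEM encourages differentiation and inflammatory cytokines, which may substitute for the basal interferon signaling that APEX1 supports. She should split each donor between SFEM and low-inflammation polyvinyl alcohol medium, with drug and vehicle in both. She should then compare log(drug/vehicle) for absolute stem cell counts between media, paired by donor. A loss confined to polyvinyl alcohol would overturn her negative reading. Its explanation would be less certain, so she should measure free drug to check for albumin binding.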